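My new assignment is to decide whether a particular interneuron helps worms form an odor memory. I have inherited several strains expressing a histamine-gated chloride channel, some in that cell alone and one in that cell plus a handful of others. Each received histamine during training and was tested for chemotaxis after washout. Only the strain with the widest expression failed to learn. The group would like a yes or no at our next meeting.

A neuron can contribute to learning yet be silenced without effect, if other cells fill in. My single-cell strains therefore can't justify a no. I'll work from the strain that fails, expressing sense and antisense RNA against the channel from a second promoter that overlaps it only in my candidate. After checking with reporter knockdown that the effect stays local, I'll retrain on histamine. Restored learning would mean yes, as one member of a circuit. Support for this comes mainly from AIA and butanone, so my cell needs its own test.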